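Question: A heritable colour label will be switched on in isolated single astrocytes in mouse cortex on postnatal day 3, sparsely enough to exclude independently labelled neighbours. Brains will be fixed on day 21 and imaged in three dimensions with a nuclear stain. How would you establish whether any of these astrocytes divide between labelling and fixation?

Model answer: Chance neighbours could mimic sisters, but the sparse labelling excludes them. The obvious evidence is then the doublet, a pair of closely apposed sisters.

A snapshot of this sort can mislead about timing, because the number present reflects both formation and disappearance. Cortical sisters separate less with age, and many apparently remain together. Thus, after embryonic labelling, about 20% of labelled astrocytes occupy doublets on days 4, 7 and 21, even as division almost stops.

That causes an error only if we need to know when or how often cells divided. Here each label begins in one cell, and any later division answers the question. However long a pair has lingered, it arose within the interval.

I would therefore look for labelled doublets, confirm two nuclei in each, and accept them, along with any more widely spaced sisters, as evidence of division.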